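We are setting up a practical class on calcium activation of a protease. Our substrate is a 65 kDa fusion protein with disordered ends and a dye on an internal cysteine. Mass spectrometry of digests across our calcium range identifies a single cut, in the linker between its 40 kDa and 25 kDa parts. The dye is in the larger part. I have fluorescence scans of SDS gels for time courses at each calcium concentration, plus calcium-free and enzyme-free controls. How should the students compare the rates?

They can simply measure the disappearance of the 65 kDa band in the scans you have. An internal dye causes trouble when a protease shaves a few residues from a tail, leaving a labeled product that overlaps the substrate. Your only cut is in the linker at every calcium concentration, so each cleavage moves the dye to a well-separated 40 kDa band. You need no new label or gel system.

Have the students check that the scans are unsaturated, subtract local background, and express the 65 kDa signal as a fraction of its value at time zero. They should fit each declining series to F(t) = P + (1 − P)exp(−kt), in which P is the plateau and k is the rate constant. They can then plot the initial rate, k(1 − P), against calcium concentration and compare it with both controls.

As a check, the 40 kDa band should gain about as much fluorescence as the substrate loses. The 25 kDa piece carries no dye, so its absence from the scans is expected.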